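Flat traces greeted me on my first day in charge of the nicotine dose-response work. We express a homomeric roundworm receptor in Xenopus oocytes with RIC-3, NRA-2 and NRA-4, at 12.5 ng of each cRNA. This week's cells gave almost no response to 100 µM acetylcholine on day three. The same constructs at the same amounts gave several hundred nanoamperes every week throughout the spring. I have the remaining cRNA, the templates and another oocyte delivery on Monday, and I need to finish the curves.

A silent receptor with several helpers gives me a moment's pause. When an untested mixture is used to rescue a receptor, its members can suppress a current that each would support alone, and they need to be tried separately. However, this exact mixture supported this receptor all spring. The combination is already known to work, so I will keep it and look for an ordinary fault in this week's materials or equipment.

Today I will make fresh acetylcholine, confirm that the perfusion reaches the chamber, and check the electrodes and clamp. I will also run all four cRNAs on a denaturing gel, measure their concentrations and transcribe replacements for any that have degraded. The injector needs a volume check too.

On Monday I will inject the usual recipe into healthy oocytes, with a dependable control receptor alongside. If both fail, I will suspect the oocytes, the injection or the rig. If only ours fails, I will remake its RNA mix from verified templates. Once the usual currents return, I can carry on with the nicotine curves.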